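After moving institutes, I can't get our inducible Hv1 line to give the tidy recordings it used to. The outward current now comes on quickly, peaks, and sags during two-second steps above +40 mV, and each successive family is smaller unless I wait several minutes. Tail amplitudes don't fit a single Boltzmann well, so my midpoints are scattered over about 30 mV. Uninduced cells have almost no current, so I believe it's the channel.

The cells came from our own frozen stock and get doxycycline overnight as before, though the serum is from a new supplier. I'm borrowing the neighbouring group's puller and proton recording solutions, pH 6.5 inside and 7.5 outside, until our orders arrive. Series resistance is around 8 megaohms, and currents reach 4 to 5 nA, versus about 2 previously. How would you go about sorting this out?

My best bet is proton depletion. Large outward currents exhaust the intracellular buffer, so internal pH rises, the current sags, and recovery takes minutes. Your currents have doubled, perhaps because of the new serum, and the borrowed solutions may be more weakly buffered. Series resistance adds to the scatter, since 8 megaohms at 5 nA gives a 40 mV error if uncompensated.

Read the neighbours' recipe first. You want about 100 mM buffer near its pKa, such as MES or Bis-Tris inside at pH 6.5 and HEPES outside at 7.5, at around 300 mOsm. If theirs has only 10 to 20 mM, or uses HEPES inside, borrow the powders and make your own. Check the pH either way.

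To confirm depletion, measure tail reversal after a short pulse and after a two-second pulse to +60 mV in the same cell. It should start near -58 mV, and a positive shift after the long pulse shows that the gradient is running down.

Next, bring the currents down to 1 to 2 nA or less. Try a tenth and a hundredth of your doxycycline dose, or induce for only four to six hours. Adjust the puller to give 2 to 3 megaohm pipettes, aim for access below 5 megaohms, and compensate 70 to 80 percent. Wider tips also replenish buffer faster.

Wait about five minutes after break-in, shorten the steps at the most positive voltages, and leave 20 to 30 seconds between them. Repeat a modest test pulse between families and continue only once it has recovered. I wouldn't use the existing midpoints, because both pH and voltage were changing during those recordings.

If small, well-buffered currents still sag with a stable reversal, check whether the solutions contain potassium and substitute TMA or NMDG. If you simply can't get expression down, excised patches will give you much smaller currents and negligible voltage error.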